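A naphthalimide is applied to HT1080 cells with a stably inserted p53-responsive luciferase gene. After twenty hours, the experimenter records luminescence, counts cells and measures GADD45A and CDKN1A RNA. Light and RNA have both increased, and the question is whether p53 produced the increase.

Start with what generates the signal. Write vehicle output per cell as B and treated output as T = B + P + C, where P is the increase requiring p53 and C is the increase that does not. Intercalators that unsettle nucleosomes, including doxorubicin, can supply C for an integrated reporter, and at least one supplies it for endogenous targets. Measuring RNA thus adds another sum with the same ambiguity.

To separate the terms, set P to zero by repeating both assays in matched p53-knockout cells. Confirm this with bleomycin, which damages DNA without histone eviction and should induce luciferase only in the wild type. If the compound's T − B falls to zero in the knockout across closely spaced doses, its response is p53-dependent. A positive remainder demonstrates C, without excluding P in wild-type cells.

Knockout may also shrink B several hundredfold, so equal T/B need not mean equal output. Report T/B and T − B for both genotypes, using readings above background. Not every laboratory finds the same behavior, so check with CBL0137 whether your knockout shows C.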